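Does a weak signal always reflect the amount of target?

In one antibody assay of vaccine potency, the preservative thimerosal follows the sample onto the plate and lowers the signal, possibly by damaging assay proteins. Preservative-free standards escape this, making the comparison misleading.

In nanopore sequencing, removing human cells from blood cultures can yield impure DNA that disables the sensing pores, probably through carried-over contaminants. In both cases, the detector responds to more than the target.

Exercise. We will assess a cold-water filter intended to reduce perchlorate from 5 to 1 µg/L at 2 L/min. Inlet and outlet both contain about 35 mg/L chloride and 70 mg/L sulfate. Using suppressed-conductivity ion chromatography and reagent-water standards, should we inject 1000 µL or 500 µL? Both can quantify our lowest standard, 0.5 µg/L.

Solution. Samples and standards differ in their background, and a larger load magnifies any resulting interference. Chloride and sulfate are our preservative and contaminants, producing a peak whose tail obscures perchlorate. Unlike the vaccine assay, where less signal means more antigen, this method would read low. The outlet would suffer most, flattering the filter.

Start with 500 µL. At larger volumes, ordinary drinking water can make 1 µg/L read 30–50% low, so an outlet that narrowly passes may really fail. Experience differs between laboratories, so spike similar perchlorate-free water at both 1 and 5 µg/L, and require 85–115% of the response of equal reagent-water standards. If recovery falls short, calibrate in that matching water or use mass spectrometry.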